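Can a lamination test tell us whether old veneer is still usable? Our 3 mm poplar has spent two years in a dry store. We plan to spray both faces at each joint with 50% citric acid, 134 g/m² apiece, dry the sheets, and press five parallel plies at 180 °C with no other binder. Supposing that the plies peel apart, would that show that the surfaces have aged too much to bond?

Best answer: It wouldn't. You're using a process as a test of its raw material, and that works only if the process succeeds on good material. Otherwise good and bad stock get the same verdict.

Your process follows the familiar practice of coating both halves of a joint. With citric acid as the only binder, that gives severe delamination in poplar without any help from long storage. Poorer contact, extra steam and damage to the wood are all untested explanations, and it isn't even clear whether the second coat or the doubled dose is responsible. You could throw away a perfectly good store of veneer.

Each joint should pair a treated face with an untreated one. Put your 134 g/m² on the upper faces of sheets one to four, leaving all undersides and the top sheet bare. Mark them and dry for six hours at 60 °C. Press at 180 °C in stages up to 3 MPa, making fresh-veneer panels the same way. Those should comfortably exceed 1 N/mm² in dry shear. If only the old stock fails, rule out flipped sheets and overspray, and then you have reason to blame the veneer.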